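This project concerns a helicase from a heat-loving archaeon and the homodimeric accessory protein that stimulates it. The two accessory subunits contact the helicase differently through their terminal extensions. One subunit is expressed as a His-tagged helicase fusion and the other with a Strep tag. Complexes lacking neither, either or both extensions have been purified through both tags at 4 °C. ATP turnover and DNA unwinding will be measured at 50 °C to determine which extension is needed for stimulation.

Admit a construct to the primary comparison only after showing that it remains intact at 50 °C. Purification certifies composition at capture alone. Because helicase contacts may secure the entire assembly, deleting the fused subunit's extension can release its neighbour without altering the dimer interface. Released chains can form wild-type dimers that may stimulate in trans, so simply ranking rates could make the essential extension look unnecessary.

**Preparation.** Early and late fractions from the second, Strep-binding column will be compared by gel. Excess Strep-tagged chain in late fractions will flag reassortment, because homodimers bind through two tags. Early stoichiometric fractions will be pooled, gel-filtered cold and used promptly. Cold handling may reduce dissociation but will not count as evidence of stability.

**Eligibility.** All four constructs will undergo size exclusion with multiangle light scattering in reaction buffer at 50 °C. Passing requires a single species of the expected mass, without free homodimer or assemblies near double mass. Elution volume will not be used for identification. If the instrument cannot run hot, preheated samples will be examined and conclusions marked provisional, since cooling could permit reassembly.

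**Activity.** Both assays will include helicase alone and untethered mixtures. Retained stimulation will be calculated from rates as (single deletion − double deletion)/(wild type − double deletion). Disagreement between turnover and unwinding will be flagged, as will a mutant that tracks the untethered wild-type mixture.

**Interpretation.** A value near 1 will indicate dispensability only for an eligible construct. The single mutants will be compared directly if both stay intact without exchanging subunits. Rates from failing constructs will be reported as properties of mixtures, and low values will not establish that an extension is required.

**Follow-up.** Rescue in trans remains a hypothesis even where dissociation is observed. Its plausibility will be assessed by titrating free wild-type dimer into the double deletion. No standard correction will be applied, because the bias depends on the system.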